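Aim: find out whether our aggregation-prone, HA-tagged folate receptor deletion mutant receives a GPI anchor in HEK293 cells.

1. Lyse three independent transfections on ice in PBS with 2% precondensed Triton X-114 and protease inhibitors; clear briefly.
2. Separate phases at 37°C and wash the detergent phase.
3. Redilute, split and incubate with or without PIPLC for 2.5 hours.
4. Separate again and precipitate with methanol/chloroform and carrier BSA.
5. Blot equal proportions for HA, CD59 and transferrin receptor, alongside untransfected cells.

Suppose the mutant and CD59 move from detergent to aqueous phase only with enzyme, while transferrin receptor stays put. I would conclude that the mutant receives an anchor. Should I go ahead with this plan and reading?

Let's follow a mutant molecule through the tubes. It is extracted in the cold, and if it sits in a large aggregate it may be lost at the clearing spin. That would cost us signal and limit our conclusion to the soluble pool, but it would not create an enzyme-dependent shift.

Next we warm it, and the detergent separates. A misfolded protein could enter the detergent phase through exposed hydrophobic patches or an uncleaved C-terminal signal peptide, or simply sediment with the droplets. Partitioning alone would therefore prove little. However, PIPLC removes neither patches nor peptides, so those molecules should behave alike in both halves of the split.

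The protein then waits for 2.5 hours, during which it could refold, aggregate further or be clipped into a water-soluble fragment. The sample without enzyme goes through the same wait and shows no release. A protease in the enzyme preparation would escape that control, but transferrin receptor has a cleavable stalk and stays put, which argues against both general proteolysis and a failed separation. Meanwhile, CD59 tells us the enzyme works under these conditions.

Could the mutant be riding on another anchored protein? It would have to stay bound through detergent extraction, washing and dilution, in amounts sufficient to move a visible share of an overexpressed protein. That is possible, but much less likely than having its own anchor. Finally, carrier BSA protects against uneven recovery from the dilute aqueous phase, and untransfected cells establish that the HA band is ours.

We can go ahead as planned. With the result you describe, I am fairly confident that the released mutant carries a GPI anchor, and the risk that aggregation is mimicking this is low. That conclusion does not require every molecule to be anchored, or the protein to reach the cell surface.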